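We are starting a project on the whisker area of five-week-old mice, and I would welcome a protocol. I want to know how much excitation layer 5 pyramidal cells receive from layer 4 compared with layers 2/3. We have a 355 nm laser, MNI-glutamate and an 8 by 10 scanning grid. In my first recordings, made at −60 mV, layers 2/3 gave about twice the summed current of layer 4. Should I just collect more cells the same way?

Change one thing first: switch off parvalbumin (PV) interneurons during each flash. Uncaging fires them ahead of excitatory cells, apparently preventing some of the spikes you want to detect. Removing that brake can raise measured input by roughly half, but unequally across layers, so your twofold difference may shift. Holding at −60 mV cannot restore missing spikes. GABA-B antagonists miss this fast inhibition, and GABA-A antagonists make slices epileptiform.

Use PV-Cre mice and inject a Cre-dependent eNpHR3.0 virus 2–4 weeks before recording. Expect only 0.5–1 mm of spread, and check fluorescence across your whole grid.

Bathe slices at room temperature in ACSF containing 100 µM MNI-glutamate, 50 µM D-AP5, and 2 mM each of calcium and magnesium. Stay at −60 mV with a cesium gluconate internal. Try 50 mW flashes of 0.3–0.8 ms, spaced 100 µm and 5 seconds apart in pseudorandom order.

Fit a yellow-reflecting, UV-passing dichroic. Turn on full-field 593 nm light 7 ms before each flash and turn it off 60 ms afterward. Calibrate it in cell-attached recordings until labeled PV cells stop spiking to uncaging. Then map each pyramidal cell both ways.

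At each site, add the amplitudes of EPSCs beginning 3–25 ms after the flash, since earlier events are direct. Subtract spontaneous rate × mean amplitude × 22 ms. Compare your layers using the silenced maps, and give each layer's silenced-to-control ratio. If you normalize by presynaptic spikes, count them under the corresponding illumination.

As a check, record at −5 mV. Yellow light should clearly shrink IPSCs beginning at 2–10 ms and mostly spare later ones. Suspect polysynaptic activity if the EPSC rate stays elevated beyond about 10 ms.

The supporting evidence is thin, so your paired maps are the real test. Call the results lower bounds, because some PV cells lack opsin, other interneurons still fire, and slicing severs axons.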